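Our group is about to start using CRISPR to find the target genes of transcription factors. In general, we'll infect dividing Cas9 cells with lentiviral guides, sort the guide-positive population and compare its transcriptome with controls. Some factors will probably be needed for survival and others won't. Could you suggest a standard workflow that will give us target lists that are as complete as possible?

Build it around a harvest on day 4 after infection. For essential factors, collect before the cells start dying. Day 2 is practical for those, though it isn't proven superior.

It is tempting to allow a week or more for thorough editing, but a signature that is strong on days 3–5 can be undetectable from day 7. This is established for Gata3 in mouse Hoxb8-FL progenitors. It is less clear how broadly it holds, and outcomes vary between groups.

Before trusting any later day, therefore, sort early and late samples from the same cultures. Compare each with time-matched safe-locus controls, and count frameshifts by deep sequencing. Fading accompanied by a falling frameshift share points towards overgrowth, without proving it. Whatever the cause, fading means you should stay early.

Replicate generously, because mixed pools dilute expression changes. If a long-lived protein is still abundant in edited cells on day 4, hold off until it is depleted and then collect straight away. For everything else, keep the early date until you have shown that the factor's response lasts.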